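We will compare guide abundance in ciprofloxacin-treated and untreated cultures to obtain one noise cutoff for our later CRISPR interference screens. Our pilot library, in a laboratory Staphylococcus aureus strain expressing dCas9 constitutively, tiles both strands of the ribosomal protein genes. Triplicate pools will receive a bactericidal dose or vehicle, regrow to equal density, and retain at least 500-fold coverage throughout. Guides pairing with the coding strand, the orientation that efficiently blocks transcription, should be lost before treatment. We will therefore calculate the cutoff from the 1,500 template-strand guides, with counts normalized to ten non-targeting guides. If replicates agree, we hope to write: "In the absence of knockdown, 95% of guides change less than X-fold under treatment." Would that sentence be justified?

If the template-strand guides really do nothing, we'd expect them to stay in the pool and shift only by chance under ciprofloxacin, and 1,500 of them would locate the 95th percentile nicely. Killing could create a bottleneck, but you keep 500-fold coverage throughout, so sampling error should be modest. Any that remains belongs in a noise estimate anyway.

Now, could we get surviving guides and agreeing replicates if they do cause knockdown? I think we could. That orientation blocks elongation inefficiently, but it can still repress partially, and near a promoter either orientation can work. And these are ribosomal protein genes, mostly in operons, where a modest loss of expression can slow growth. With constitutive dCas9, the strong guides drop out early, while weakly repressing ones can remain. So surviving until treatment doesn't show that a guide is inert.

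Would the vehicle comparison cancel that? It might cancel part of the ordinary growth cost, but the treated pools need extra doublings to reach the same density. Also, slower growth and reduced translation tend to protect cells from ciprofloxacin killing. A weak guide could therefore gain during killing and lose during regrowth, with no reason for the two to balance. Those effects would repeat in all three pools, so agreement wouldn't reassure us.

What about the ten non-targeting guides? Normalizing to them sets the centre, but it can't remove differences among the other guides. They're also too few to check the tails, since ten inert guides would all fall inside their true 95% range about 60% of the time.

We don't know how large the knockdown effects are, but the risk is that X includes real biology and makes your later screens discard modest hits. So the sentence wouldn't be justified, even with excellent replicates. I'd add several hundred non-targeting guides, screened against genomic seed matches, run them through the same treatment, and calculate X from those, wording the claim as a statement about non-targeting guides.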